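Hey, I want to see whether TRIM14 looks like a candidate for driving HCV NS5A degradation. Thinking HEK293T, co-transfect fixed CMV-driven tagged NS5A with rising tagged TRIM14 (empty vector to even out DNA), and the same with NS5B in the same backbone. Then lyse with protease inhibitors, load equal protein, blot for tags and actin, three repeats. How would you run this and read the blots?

The comparison depends on NS5B experiencing the same nonspecific effects as NS5A. Empty vector equalises DNA but not translational load, and TRIM14 can influence interferon and NF-κB signalling, which could alter CMV-driven expression. Actin would miss these effects. However, NS5B shares the promoter, backbone and TRIM14 doses, so a general effect large enough to deplete NS5A should also move NS5B.

That cancellation could be imperfect if the proteins have different half-lives, because a late decline in synthesis affects the shorter-lived protein first. This could explain a modest difference in slopes, but is unlikely to produce a strong NS5A loss beside flat NS5B, provided neither signal is saturated.

The design is therefore suitable for identifying a candidate. A reasonable starting point per six-well well is 0.5 µg of viral plasmid with 0, 0.25, 0.5, 1 and 1.5 µg of TRIM14, filled to 2 µg and harvested at 24–48 hours. TRIM14 needs a different tag because all three proteins run at broadly similar sizes, and an SDS-containing lysis buffer helps recover the membrane-associated targets. Each target, including both NS5A phosphoforms if resolved, is normalised to actin and then to its own zero-TRIM14 lane. Falling NS5A with rising TRIM14 and steady NS5B supports candidacy. Both falling suggests a general expression effect or toxicity, while neither falling gives no support under these conditions. A positive result shows selective loss of protein, and a cycloheximide chase with proteasomal or lysosomal inhibitor rescue would then test whether degradation is responsible.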